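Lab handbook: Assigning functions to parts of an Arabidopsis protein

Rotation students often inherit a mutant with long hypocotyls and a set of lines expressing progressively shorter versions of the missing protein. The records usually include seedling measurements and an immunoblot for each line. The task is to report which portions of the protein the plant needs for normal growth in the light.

1. Mark each endpoint on the predicted structure, because a partly removed fold can inactivate even an abundant protein.
2. Build versions lacking the entire region, even when all smaller deletions failed. Those lines may share one harmful leftover, and removing it can restore function.
3. Use about three neighboring endpoints, since predicted boundaries are imprecise.
4. Measure independent lines beside mutant and wild-type seedlings, so that weak complementation is visible.
5. Judge necessity from the complete deletions. If one complements, the region is unnecessary under those growth conditions. Failed partial deletions leave the matter undecided.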